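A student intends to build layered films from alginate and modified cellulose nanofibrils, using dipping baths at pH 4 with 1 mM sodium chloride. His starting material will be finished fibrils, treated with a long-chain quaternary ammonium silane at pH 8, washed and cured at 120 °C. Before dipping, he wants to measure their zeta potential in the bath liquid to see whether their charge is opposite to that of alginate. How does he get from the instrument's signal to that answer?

The usual approach is to measure in the liquid of use, and its flaw is only that the answer belongs to that one pH and salt level. Here that costs nothing, since those are the conditions he cares about.

There is a real objection to pH 4 during silane treatment. At least one kind of nanofibril ends up with practically none of this reagent if it is treated at that pH and washed with water before the cure. His fibrils, though, were treated at pH 8 and are already cured. Dispersing them in an acidic bath does not repeat the treatment.

The instrument applies a field and detects the Doppler shift of light scattered by moving fibrils. That shift gives their velocity, and velocity divided by field strength gives mobility, μ. At steady speed, electrical pull equals viscous resistance, which leads to the common approximation ζ = ημ/ε, with η the viscosity and ε the permittivity of the liquid. Both are positive, so ζ has the same sign as μ. The procedure follows directly.

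1. Make a dilute dispersion in 1 mM sodium chloride, since salt screens charge and must match the bath.

2. Bring it to pH 4, mix, and check the pH again just before loading.

3. Allow large pieces to settle, as material made this way includes particles roughly 10 µm wide. Prepare the dipping bath the same way so that the sample represents it.

4. Record mobility at 25 °C on several fresh portions, and run unmodified fibrils for comparison.

5. Convert the readings. In water at this temperature, each 10⁻⁸ m² V⁻¹ s⁻¹ corresponds to about 13 mV. Fibril shape affects this factor but leaves the sign unchanged.

6. Read a consistently positive value as charge opposite to that of alginate.

He should take the measurement in his pH 4 bath liquid and begin dipping if it is positive.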